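An hour with millimolar azidocoumarin can leave a protein about 230 Da heavier. This dye is meant to await copper and an alkyne, but an unusually reactive cysteine can attack it directly, so the supposed control acquires a new species.

DNA carrying aminoallyl-dU in place of thymine gives a similar surprise. Footprinting chemistry intended for guanine and adenine cuts at that residue too, by an unknown route, and the surplus bands throw off position assignments.

Their chemistry differs, but both treatments alter something assumed to be a bystander.

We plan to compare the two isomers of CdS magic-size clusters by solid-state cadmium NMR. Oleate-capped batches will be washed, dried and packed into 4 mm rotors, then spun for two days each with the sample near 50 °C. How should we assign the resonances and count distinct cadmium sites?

Our bystander is the cluster, and the treatments are purification and warmth. Oleate-capped clusters can partly convert to ordinary quantum dots during workup, while 311 nm powder can become the 322 nm isomer at 50 °C. Added resonances could inflate the site count, and the isomers could look falsely alike. Unlike surplus gel bands, these broad signals may be inseparable, so prevent them before assigning anything.

1. Synthesise with phenylacetate, which survives purification better, for reasons not established.
2. Because labs report mixed outcomes, check absorption after each wash and after drying. Require an unmoved peak and nothing new at longer wavelengths.
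3. Test each isomer's holding temperature for drying, storage and acquisition. Cooling won't protect both, since 322 nm powder can switch at 15 °C.
4. Repeat the absorption spectrum after NMR, and assign only unchanged samples.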